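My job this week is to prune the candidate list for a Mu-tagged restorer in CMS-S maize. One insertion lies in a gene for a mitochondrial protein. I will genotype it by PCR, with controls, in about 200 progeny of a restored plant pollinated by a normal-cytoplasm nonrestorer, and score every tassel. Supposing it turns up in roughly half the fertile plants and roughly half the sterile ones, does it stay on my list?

These genotypes come from meiosis in the mother, whose eggs function whether or not they receive the restorer. An unlinked insertion therefore lands equally often in fertile and sterile offspring. I would protect a candidate carried by most fertile relatives and missing from an occasional one, because the true insertion can show that pattern. Equal frequencies across a large family show no linkage at all, however attractive the gene's function. There is no stray exception here to investigate with allelism crosses. On that result, I'll strike the insertion off.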